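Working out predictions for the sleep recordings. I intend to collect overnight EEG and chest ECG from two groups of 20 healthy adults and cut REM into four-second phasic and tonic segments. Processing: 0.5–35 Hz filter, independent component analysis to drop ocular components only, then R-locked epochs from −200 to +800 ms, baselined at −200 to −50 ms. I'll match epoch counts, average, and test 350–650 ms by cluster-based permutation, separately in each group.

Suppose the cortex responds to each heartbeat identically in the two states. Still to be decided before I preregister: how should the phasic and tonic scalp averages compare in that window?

Removing only ocular components leaves the heart's own electrical field in the EEG, and because it is locked to the R peak it survives averaging. Each scalp average will contain cortical response plus cardiac field. To produce a state difference, though, that field must itself differ between phasic and tonic REM, in the test window or the baseline.

It could differ slightly, since phasic REM brings brief heart-rate accelerations. At roughly 60 beats per minute, the T wave ends about 350–400 ms after R and the next P wave begins near 800 ms, so most of my window is electrically quiet for the heart. An average rise of a few beats per minute would advance the T wave by roughly 5–10 ms. For a scalp T wave of around a microvolt, I estimate a difference on the order of 0.1 µV, confined to the window's early edge and unlikely to form a cluster with 20 people. The baseline includes the P wave, but that should be nearly the same in both states, and each sleeper is compared with themselves.

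I will preregister that the phasic and tonic averages should closely overlap from 350 to 650 ms, with no significant cluster expected in either group beyond the usual false-positive rate. I will report R–R intervals and averaged ECG by state alongside them.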